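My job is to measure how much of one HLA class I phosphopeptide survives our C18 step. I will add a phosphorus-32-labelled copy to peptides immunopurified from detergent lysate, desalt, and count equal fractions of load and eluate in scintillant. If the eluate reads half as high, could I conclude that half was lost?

Comparing signals in differently contaminated liquids can confuse interference with loss. Extraction buffer reportedly spoils Nanopore library preparation, for example, even with plenty of DNA present. With HLA peptides, detergents and polymers carried through C18 probably suppress electrospray ionization. That, with hydrophilic losses, is why mass spectrometry workflows favour HILIC cleanup, alongside nuclease and magnesium against clogging and 15-minute esterifications.

But suppression needs an ionization step for the contaminants to act on, and I am counting radioactive decays, which detergent cannot alter. Half the counts would mean half the peptide recovered. I will run C18 as usual, count both vials together, subtract background, and report eluate divided by load.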